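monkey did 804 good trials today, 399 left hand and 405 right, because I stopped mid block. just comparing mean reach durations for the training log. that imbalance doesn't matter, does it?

No, 399 versus 405 doesn't matter. Unequal counts don't bias the means, and with about 400 trials per hand, six trials make essentially no difference to precision. Keep all 804 and log the mean, standard deviation and count for each hand.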